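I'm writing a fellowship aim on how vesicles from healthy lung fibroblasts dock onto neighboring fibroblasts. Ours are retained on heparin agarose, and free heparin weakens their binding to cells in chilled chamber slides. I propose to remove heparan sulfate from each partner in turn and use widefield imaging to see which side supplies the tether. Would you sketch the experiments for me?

Possibly neither side does. In fibroblasts, both coats can impede docking, and removing either may give about 2 to 2.5 times the binding. Your heparin observations are compatible with this, since its extra sulfation allows interactions that native chains may lack. Support is limited and reports are inconsistent, so propose testing both outcomes.

Above all, establish imaging conditions on digested pilot chambers. You need a linear span from about 10% to 500% of control, or clipped pixels could conceal your main finding.

Expose cells to heparinases I/III at 1.2/0.6 milliunits/mL for one hour at 37°C. Separately, expose vesicles to 0.6/0.3 overnight at room temperature and clean them up by size exclusion. Add mock and chondroitinase arms, verify removal, and bind matched inputs of 5 × 10^10 particles/mL for an hour at 4°C. Summarize intensity per nucleus as the geometric mean of treated-to-mock ratios from independent experiments.

Should docking increase, screen immobilized matrix proteins such as fibronectin and collagen I for the tether, then remove candidates from cells.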